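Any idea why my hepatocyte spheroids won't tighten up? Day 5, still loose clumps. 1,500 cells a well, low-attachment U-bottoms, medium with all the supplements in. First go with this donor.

My best bet is the donor. Some lots need seven to ten days to compact, and others never do, even when they plate well. Check whether yours is spheroid-qualified. If the clumps are getting rounder, give them another three days with minimal handling and only gentle half-medium changes.

Next I'd suspect dead cells, which get in the way of aggregation. Post-thaw viability below about 80% or a wide halo of debris points that way, and a live/dead stain on a few wells will help you tell. If so, clean up the next thaw with Percoll.

Also check what "all the supplements" includes. Many maintenance cocktails are serum-free, whereas hepatocytes usually compact better with about 10% FBS. If yours has none, add it to some wells now and compare after two or three days. Wean them off once they're tight.

Next time, try 1,000 and 1,500 viable cells in 100 µL with serum, spin the plate at 100 g for two minutes, and leave it undisturbed for four or five days. Run a proven donor alongside if you can, since both failing would implicate the medium or plates. If only this one stays loose, switch lots or, if your assay allows, add roughly one stellate cell or fibroblast per four hepatocytes to pull them together.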